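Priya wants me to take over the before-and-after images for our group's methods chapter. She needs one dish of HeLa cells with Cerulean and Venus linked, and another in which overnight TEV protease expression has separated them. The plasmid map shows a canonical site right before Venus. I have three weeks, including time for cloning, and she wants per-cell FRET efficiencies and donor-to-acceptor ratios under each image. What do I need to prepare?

The usual first move would be to take the existing reporter and load the cells with protease plasmid. That will not give me a separated pair. In HeLa cells, this site is only partly cut overnight even at a high dose. I would keep more than half the FRET, see wide scatter and lose Venus relative to Cerulean. Changing the P1′ glycine, just after the cut, to methionine in the hope of stabilizing Venus would nearly abolish cleavage.

So my time should go into the linker. Glycine followed directly by FLAG gives nearly complete cleavage with much less protease plasmid and preserves the released Venus, which keeps the tag. Why it helps is unsettled, so I will stick to FLAG itself.

I need the human codon-optimized, C-terminally truncated protease with S219V, T17S, N68D and I77V. I will transfect about 500,000 cells in a 12-well plate with 100 ng of each plasmid, alongside reporter-only cells. After a night at 37°C in 5% CO2, they get two hours on collagen-coated glass before calibrated three-cube imaging. I expect FRET near zero and a ratio near one. I will order the FLAG insertion today and use that reporter for both dishes.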